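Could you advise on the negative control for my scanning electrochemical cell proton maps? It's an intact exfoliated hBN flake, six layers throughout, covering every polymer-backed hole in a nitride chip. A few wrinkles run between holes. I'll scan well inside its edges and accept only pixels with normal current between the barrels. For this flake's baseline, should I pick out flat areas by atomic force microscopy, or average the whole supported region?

A false zero from failed contact needn't concern you, since your barrel criterion excludes it.

Folds leading to openings do give me pause, because they can connect supported ground to the reservoir. With monolayer hBN, protons can cross into a wrinkle and reach a hole micrometres away, probably through water inside, so you would trace wrinkles before choosing a blank.

However, the protons must first get through the crystal. Four layers already give no detectable current, even at strained rims, and you have six, with no edge under the probe. Those cavities have no measurable supply. Average the whole supported region and use that as this flake's baseline.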